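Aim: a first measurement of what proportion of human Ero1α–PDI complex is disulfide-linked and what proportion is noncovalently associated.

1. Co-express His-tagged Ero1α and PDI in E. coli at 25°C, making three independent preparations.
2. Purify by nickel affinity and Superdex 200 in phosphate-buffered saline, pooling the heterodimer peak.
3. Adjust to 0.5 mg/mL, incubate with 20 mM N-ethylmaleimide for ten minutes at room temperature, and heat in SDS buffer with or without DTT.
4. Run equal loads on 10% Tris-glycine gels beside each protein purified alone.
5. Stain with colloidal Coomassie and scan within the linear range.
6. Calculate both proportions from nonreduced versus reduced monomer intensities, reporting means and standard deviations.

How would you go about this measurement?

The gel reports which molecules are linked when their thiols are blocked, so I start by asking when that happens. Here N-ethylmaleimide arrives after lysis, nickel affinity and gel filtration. That timing is acceptable if I only describe the isolated complex. But does adding the reagent mean that every relevant thiol is blocked? Although 20 mM is a large excess, it can only cap cysteines it reaches in the folded protein. The one that matters most is PDI's resolving cysteine, three residues from the intermolecular bond, whose normal job is to break that bond. With Ero1α bound over the site, it may well be shielded. Once SDS and heat loosen the structure, its attack on the adjacent disulfide could outrun alkylation.

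I would then see monomers from molecules that had been linked, and step 6 would call them noncovalent. The error could be large despite tight standard deviations, and earlier or longer treatment need not reach a buried thiol.

I would therefore run resolving-cysteine-to-alanine mutants beside wild type, testing each active site separately, including Cys400Ala, and checking that the linked bands comigrate. I would also report the wild-type value only as a lower bound, next to the mutant values and the partners' molar ratio. A 1:1 complex that runs mostly as monomers but stays linked in a mutant would suggest bond loss, although the mutant cannot give the exact wild-type proportion because it may stabilize a transient bond.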